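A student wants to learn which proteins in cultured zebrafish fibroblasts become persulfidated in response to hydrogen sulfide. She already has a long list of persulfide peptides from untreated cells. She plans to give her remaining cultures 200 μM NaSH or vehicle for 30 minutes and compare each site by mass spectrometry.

**Why might this yield no hits?**

Sulfide cannot directly modify reduced thiols. A brief pulse can leave nearly every measured site unchanged, even where polysulfide or hours of slow-release donor raises most.

**Must her treatment therefore fail?**

No, results vary between laboratories. Sulfide salts can raise total persulfidation in some cells over 1 to 24 hours, and the reason for the difference is untested.

**What should she do first?**

She should pilot vehicle, NaSH, and Na₂S₄ in her fibroblasts. If only the polysulfide raises sites, NaSH gave no detectable induction. If neither does, she should troubleshoot the assay.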